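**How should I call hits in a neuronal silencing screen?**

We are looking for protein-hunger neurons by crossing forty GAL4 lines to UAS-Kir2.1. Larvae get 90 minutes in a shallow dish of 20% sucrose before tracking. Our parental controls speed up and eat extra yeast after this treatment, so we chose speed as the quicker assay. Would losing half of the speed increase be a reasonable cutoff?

**Best answer**

The 20% sucrose stands out, because it makes larvae thirsty enough to drink about twice as much. Any speed cutoff could select thirst neurons, however much yeast your controls eat.

Before screening, move treated controls onto plain water for 15 minutes, then compare them with fed larvae and larvae still on sugar, rinsing all equally briefly. Expect speed to normalize without protein. If it does, screen on yeast intake instead, and validate that readout separately by confirming that it stays normal on complete food containing 20% sucrose.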